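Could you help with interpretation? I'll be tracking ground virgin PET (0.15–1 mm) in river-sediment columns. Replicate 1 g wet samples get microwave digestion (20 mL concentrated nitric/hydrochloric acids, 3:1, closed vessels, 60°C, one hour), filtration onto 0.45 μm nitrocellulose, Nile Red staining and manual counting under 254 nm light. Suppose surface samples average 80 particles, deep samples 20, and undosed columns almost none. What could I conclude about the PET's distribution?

Acid damage would matter if it destroyed or split many particles. Removing even the smallest requires about 75 μm of erosion from every side, whereas an hour at 60°C, below PET's glass transition of roughly 75°C, should cause only superficial attack on virgin material. Substantial loss or fragmentation is unlikely, and both depths receive the same treatment.

The mineral residue matters more, because these acids leave silicates largely intact. Roughly 0.5 g spread over 10 cm² of filter forms a layer about 0.3 mm thick, enough to hide some smaller particles, especially as PET stains only modestly with Nile Red. Deep particles may be finer and more easily missed, but erasing the observed contrast would require detection to be four times worse at depth. That is unlikely in similar sediment. The nearly empty undosed controls also make stained natural debris an implausible source of either count.

The reasonable conclusion is that PET is concentrated near the surface, with some reaching the deep layer, at roughly a quarter of the surface count per gram of wet sediment. Absolute concentrations would need spiked recoveries and dry-mass correction, and the fraction retained at each depth would also need the layer masses.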